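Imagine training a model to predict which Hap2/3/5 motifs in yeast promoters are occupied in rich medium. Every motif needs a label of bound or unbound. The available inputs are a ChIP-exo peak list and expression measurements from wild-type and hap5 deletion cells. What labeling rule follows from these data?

A motif gets a peak when it is occupied and also detected. Peakless motifs therefore comprise empty sites plus undetected occupied ones. The latter can be roughly a third of all occupied sites, and their genes are Hap-dependent about as often as those with both ChIP and footprint support. Labeling them unbound would train the model against real sites.

So first add other high-quality ChIP data, which can rescue most misses, although twice-negative motifs may still be occupied. Withhold proximal motifs at dependent genes from the negative class. If known targets stay undetected, leave these candidates unlabeled until footprinted or mutated.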